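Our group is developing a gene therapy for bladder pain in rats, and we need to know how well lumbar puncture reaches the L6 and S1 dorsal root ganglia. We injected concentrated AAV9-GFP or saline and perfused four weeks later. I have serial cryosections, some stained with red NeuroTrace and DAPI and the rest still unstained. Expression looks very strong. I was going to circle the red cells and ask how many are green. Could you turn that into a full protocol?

Above all, search the green channel for neurons that your red circles miss. In mice given high intrathecal doses, intensely GFP-positive neurons can lack NeuroTrace, and some neurons are replaced by satellite cell nodules. Circling only red cells can thus understate delivery and conceal injury. Your rats may differ, so check as follows.

1. Blind the samples. With green switched off, circle NeuroTrace-stained neurons with visible nuclei. Their number is N.
2. Lay the circles over unsaturated GFP images. Add uncircled cells that have a neuron's size and shape and a recognizable nucleus, labeling them Nissl-negative. Keep uncertain profiles in their own tally.
3. If possible, stain a second neuronal marker to find cells lacking both signals, although injury can weaken that marker too.
4. Record tight clusters of small nuclei as possible sites of neuronal loss, and leave them out of the count.
5. Derive a single GFP cutoff from identically processed saline ganglia. Call the positives in the original circles P and the added positives A.
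6. For every rat, give 100 × (P + A)/(N + A) together with 100 × P/N. The correction rests on reasoning and has not been validated. The gap may be only a few points.
7. Stain adjacent sections with hematoxylin and eosin. Score them blind as having no lesions, increased mononuclear cells, or nodules replacing one or several neurons.
8. Compare neurons per section and the balance of small and large cells with saline rats. The mouse boundary of about 22 µm may not transfer, so choose one suited to rats. Similar values argue against extensive loss, but quantifying loss takes stereology.

If you find lesions, state that the percentage refers to surviving neurons. If the tissue is healthy and you add almost no cells, your original plan is adequate until the dose, lot, transgene or timing changes.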